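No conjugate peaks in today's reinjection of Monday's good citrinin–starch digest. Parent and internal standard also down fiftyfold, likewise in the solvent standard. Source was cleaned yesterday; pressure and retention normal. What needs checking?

Check the source reassembly first. A fiftyfold drop in the solvent standard puts the fault in the instrument, and would easily push weak conjugate peaks below detection.

Infuse tuning solution and compare absolute intensities with the last good tune. If they are low, work through these, letting the source cool with voltages off before handling it:

- Check probe position, needle protrusion and the inlet fitting, since a leak after the column leaves pressure and retention normal.
- Confirm that the cone or transfer capillary is clear, correctly oriented and seated on its seal. Unusually low foreline pressure suggests a blockage, and high pressure a leak.
- Check the gas and high-voltage connections, temperature readbacks, spray stability and loaded tune file.
- If those are right, flush for an hour at operating temperature to clear cleaning residue, then recalibrate. A mass offset can empty narrow extraction windows.

If infusion is normal, check the divert valve, the tubing to the source and whether the autosampler draws its full volume. If it stays low, fit a spare needle or capillary before calling the engineer.

Keep the digest frozen in the meantime, and reinject only once the standard is near Monday's response. Suspect conjugate instability only if those peaks are still missing then, and compare with a fresh digest.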